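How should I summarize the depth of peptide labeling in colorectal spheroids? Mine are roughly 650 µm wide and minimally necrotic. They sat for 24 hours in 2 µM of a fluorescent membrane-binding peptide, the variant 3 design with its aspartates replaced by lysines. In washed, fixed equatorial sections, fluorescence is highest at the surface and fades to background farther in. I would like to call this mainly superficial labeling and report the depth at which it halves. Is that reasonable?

The aspartate-to-lysine substitutions settle this. You are describing K-pHLIP, the control form of pH-low insertion peptide, which does not insert in response to acid. Your reading is reasonable.

Expecting an inward decline becomes a mistake with active pHLIP variant 3. Given about a day at 2 µM in large, minimally necrotic spheroids, that peptide can produce a moderate rim, a trough around 50-100 µm, and a much brighter core, probably through retention after insertion. Your molecule lacks that route to accumulation, so there is no missing central peak to explain.

Go ahead with the ordinary analysis. Subtract background, average intensity by distance from the surface in bins of 20 µm or finer, and normalize to the outermost bin. Interpolate the depth where the curve reaches one half. Do this for each spheroid and report the average and spread, along with the concentration and incubation time. Describe the number as the depth of labeling that remains after washing, which is consistent with surface adsorption. It carries no information about whether the interior is acidic.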